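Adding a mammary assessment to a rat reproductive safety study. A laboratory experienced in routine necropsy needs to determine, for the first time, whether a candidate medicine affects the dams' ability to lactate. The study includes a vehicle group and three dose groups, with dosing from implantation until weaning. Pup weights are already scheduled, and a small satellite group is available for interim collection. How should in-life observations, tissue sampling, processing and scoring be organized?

Use pup weight gain as the functional endpoint, supported by nursing observations and mammary histology from satellite dams at about lactation day 14. Glands taken at weaning are harder to interpret because involution may be starting.

Standardize litters to eight on day 4 and weigh pups on days 1, 4, 7, 10, 14 and 21. Gain to day 14 is most informative, since pups then begin eating chow. At a consistent time daily, record deaths, nursing, nest quality and, for the first few days, milk bands. Track maternal weight, food intake and teat condition, noting which teats are suckled. Check dead pups for stomach milk, and collect glands promptly from any dam that loses her litter.

Aim for five or six satellite dams per group, prioritizing control and high dose if numbers are short. Leave pups with the dam until necropsy and balance collection order across groups, because time since suckling changes alveolar distension. Inspect all six pairs, then remove both abdominal-inguinal chains. Weigh one and freeze a portion, then spread the other on card and fix it in 10% neutral buffered formalin for about 48 hours. Fix a consistent thoracic gland separately, plus any abnormal gland. Sample the same sites in main study dams at weaning, and retain the pituitary, ovaries and adrenals.

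Trim to 3 mm, embed flat to section parallel to the skin, and use an extended processing schedule for fatty tissue. Cut at 4 to 5 µm for H&E. Rehearse on a spare lactating rat, since the gland is easily confused with adjacent muscle. Whole mounts are too dense at this stage to add much.

Have the pathologist establish the control range, then grade coded slides from 0 to 4 for reduced alveolar development, reduced secretion, involution and inflammation. Analyze with the dam or litter as the unit.

Poor growth with small, empty alveoli suggests reduced production, although maternal toxicity or weak suckling can cause this secondarily. Engorged glands with hungry pups suggest failed ejection or nursing. If the abdominal-inguinal sections don't explain poor growth, compare the thoracic glands across groups before excluding involution. Gland pairs can regress independently in mice, though whether this applies to treated rats is uncertain. If maternal and pup effects remain inseparable, follow up with cross-fostering.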